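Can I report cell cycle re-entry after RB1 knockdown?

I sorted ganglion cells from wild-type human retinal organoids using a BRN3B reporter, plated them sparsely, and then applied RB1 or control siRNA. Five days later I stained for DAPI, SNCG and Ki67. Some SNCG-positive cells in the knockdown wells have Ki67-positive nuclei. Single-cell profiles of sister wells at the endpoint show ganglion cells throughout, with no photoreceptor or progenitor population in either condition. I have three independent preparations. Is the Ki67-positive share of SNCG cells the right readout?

Best answer: Yes, that readout suits your cultures. Divide the number of cells positive for both SNCG and Ki67 by the number of SNCG-positive cells, and compare knockdown with control within each preparation.

The same calculation can go wrong in whole RB1-deficient human organoids or retinoblastoma. Those contain dividing cone precursors that can stain for SNCG and must be excluded with a cone marker. You purified ganglion cells before lowering RB1, and your endpoint profiles show no photoreceptor population. An exclusion stain would therefore have nothing to remove.

Choose fields without looking at the Ki67 channel, keep thresholds fixed, and score with the conditions concealed. Make sure that each positive nucleus sits within its own SNCG-positive cell body. Confirm the knockdown, and treat the three preparations as your replicates. Include surviving cells per well, since cell death can shift a percentage.

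If the increase holds across preparations, you can describe it as cell cycle re-entry in ganglion cells. Ki67 alone does not show that they complete division.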